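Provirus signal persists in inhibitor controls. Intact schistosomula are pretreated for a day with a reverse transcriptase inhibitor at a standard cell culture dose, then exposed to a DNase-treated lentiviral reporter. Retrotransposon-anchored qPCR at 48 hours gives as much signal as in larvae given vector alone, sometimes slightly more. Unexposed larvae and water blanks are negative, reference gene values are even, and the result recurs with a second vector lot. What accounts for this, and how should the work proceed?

The likeliest explanation is that transduction is real and the drug is not acting in the larvae. In intact schistosomula, antiretrovirals at cell culture doses can leave the provirus signal undiminished. Poor uptake or efflux may be responsible, but the cause is unknown. Even nevirapine, which needs no activation, can fail, so switching drugs is no reliable fix. The occasional slight excess with drug is probably ordinary assay variation.

The other serious possibility is vector DNA that has not integrated. DNase rarely removes all producer plasmid, and it cannot reach DNA inside particles. In a two-step anchored assay, this material can be copied from the vector primer alone or carried directly into the qPCR. Unexposed larvae would still be negative, and a second lot would behave the same way.

Test this on the existing DNA. Run the first round with the full primer set, without the retrotransposon primers, and without polymerase. True junctions should give a signal several cycles earlier in the complete reaction. Also assay for plasmid backbone, and run unexposed DNA spiked with transfer plasmid. If these controls reproduce the signal, strengthen the nuclease treatment, pellet the vector through 20% sucrose, and wash the larvae more thoroughly. A tagged first-round vector primer reduces direct carryover signal, though the control without anchors remains necessary.

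In the next exposure, make the negative control a matched dose of vector inactivated at 65°C for two hours. Active vector should clearly exceed it with two independent anchor sets. Harvest at about two hours, 48 hours and seven days. Carryover should be present from the start and remain level or decline, whereas integration should rise and persist.

Heating cannot exclude DNA delivered by intact particles, so also sequence junctions recovered by linker-mediated PCR, looking for LTR ends joined precisely to at least 30 uniquely mapped schistosome bases. Until then, report the signal as vector DNA rather than provirus. If heating abolishes it and the junctions are authentic, accept transduction despite the drug result.

Further inhibitor work is optional and exploratory. Confirm the stock on mammalian cells, then test roughly one, three and ten times the present dose, keeping it present during exposure, renewing it daily and scoring viability.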